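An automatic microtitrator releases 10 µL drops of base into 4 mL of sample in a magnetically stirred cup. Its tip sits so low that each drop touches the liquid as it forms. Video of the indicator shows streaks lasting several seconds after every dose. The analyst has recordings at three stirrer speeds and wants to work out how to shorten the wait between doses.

Each recorded time covers entry into the circulation, then dispersal. A drop falling a distance h arrives at √(2gh): almost zero here, but 0.8 m/s from 3.5 cm. That plausibly drives it under, though the mechanism is unconfirmed. Varying only stirring misses this lever. Such a fall can mix five to eight times faster, against three to five for doubled speed. Dispersal still needs circulation, so weak stirring can erase the gain. Therefore time three tip heights at each of three speeds, four times each, and choose the pair for this cup.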